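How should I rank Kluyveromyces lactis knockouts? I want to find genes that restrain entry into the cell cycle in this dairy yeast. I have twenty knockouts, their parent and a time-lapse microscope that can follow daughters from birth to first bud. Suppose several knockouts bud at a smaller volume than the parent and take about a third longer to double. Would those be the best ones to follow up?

Small buds-to-be aren't enough to go on. With exponential growth, log volume gain is specific growth rate multiplied by G1 duration, so a slow knockout can bud small without budding early. In Saccharomyces cerevisiae at 30°C, wild-type daughters of equal birth size average nearly the same time in G1 on carbon sources giving 86–124 minute doublings. The slower cells bud smaller, just as if they lacked a G1/S inhibitor.

That steady timing isn't established for other species, so check your parent first. Film it in your usual medium and in one that slows it to your slowest knockout's rate, then compare birth-to-bud minutes within birth-size bins.

If the durations shift, minutes are confounded too, and you should rely on volume comparisons only where growth rates match.

If they agree, follow at least 100 daughters per strain. Take knockout minus parent median duration in each shared birth-size bin, average those differences, and examine volume gain in the same bins. Shortlist the knockouts that bud sooner and also gain less, and confirm each with at least 300 daughters.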